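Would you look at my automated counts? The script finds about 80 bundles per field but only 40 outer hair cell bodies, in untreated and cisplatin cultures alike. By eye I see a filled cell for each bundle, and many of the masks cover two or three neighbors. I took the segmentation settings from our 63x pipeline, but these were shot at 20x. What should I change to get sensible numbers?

Rescale the size settings first, because the 63x values are probably merging neighboring cells. With the same camera and binning, divide pixel distances (diameter, smoothing, seed spacing) by 3.15 and areas by about 10. Check the metadata, though, since zoom changes that ratio. An outer hair cell is roughly 7 µm across.

If masks still merge, reduce closing or dilation and use a watershed seeded from the bundles or hair cell nuclei, on a thin substack rather than a full projection. Keep seeding independent of bundles if treatment damages them.

Validate against hand counts in a few untreated and cisplatin fields, then lock the settings. If cells span fewer than about eight pixels, count manually or reimage at 40x.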